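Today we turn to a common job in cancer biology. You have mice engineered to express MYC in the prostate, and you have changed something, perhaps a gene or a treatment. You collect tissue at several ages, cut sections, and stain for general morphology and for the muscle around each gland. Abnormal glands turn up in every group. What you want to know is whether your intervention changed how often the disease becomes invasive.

To answer that, you need to know the order in which things disappear. Muscle goes first, and basal cells go later. As prostatic intraepithelial neoplasia, or PIN, piles up and bridges the lumen, it becomes cribriform, and often its sheath all but vanishes while it is still pre-invasive. Count every naked gland and you inflate your cancer rate.

So let the muscle stain tell you where to look, and then read keratin 5 or p63 on the adjacent section, with normal glands as your control. Reserve the words "unequivocal carcinoma" for infiltration of stroma or fat combined with total basal cell loss, verified at another depth. Small sprouts from cribriform glands into stroma get their own category, apparent microinvasion, with a note on remaining basal cells.

Could nuclei offer a shortcut? Unfortunately, atypia falls from PIN to cribriform lesions to microinvasion, returning in larger tumors.

All this is descriptive work in the FVB strain, without established error rates. Score some of your own slides with and without basal staining to see how much you would overcall.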